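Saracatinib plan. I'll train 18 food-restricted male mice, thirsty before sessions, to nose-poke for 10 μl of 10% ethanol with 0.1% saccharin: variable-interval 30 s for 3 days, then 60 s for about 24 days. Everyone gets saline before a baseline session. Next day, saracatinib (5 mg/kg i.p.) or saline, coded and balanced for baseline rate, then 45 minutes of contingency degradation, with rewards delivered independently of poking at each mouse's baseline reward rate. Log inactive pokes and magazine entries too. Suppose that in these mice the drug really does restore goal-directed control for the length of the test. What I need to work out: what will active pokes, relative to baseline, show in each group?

Contingency degradation keeps rewards arriving at the usual rate while making the poke useless. A mouse that tracks the consequences of its actions pokes less, whereas a mouse acting from habit carries on. About four weeks of variable-interval training favours habit, because response rate and reward rate are only loosely linked on that schedule.

Could that much training entrench poking so deeply that a drug effect is hidden? That would require the mice to remain insensitive to the contingency under the drug, and restored goal-directed control means that they are sensitive to it. At up to roughly one reward a minute, 45 minutes offers a few dozen free deliveries from which to learn, and a well-established response rate leaves plenty of room to fall. The long training is what keeps the saline group responding and so provides the contrast. I'll keep it.

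Saline mice should therefore stay near their own baseline, with a test-to-baseline ratio of active poke rates around 1. Saracatinib mice should fall clearly below baseline and below the saline group, probably more so later in the session, without stopping altogether. I can't predict the exact size of the drop.

The key comparison is the treatment-by-session interaction, with nine mice per group. Inactive pokes should stay low and magazine entries should be broadly maintained in both groups, as the treated mice go on collecting ethanol while working less for it.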